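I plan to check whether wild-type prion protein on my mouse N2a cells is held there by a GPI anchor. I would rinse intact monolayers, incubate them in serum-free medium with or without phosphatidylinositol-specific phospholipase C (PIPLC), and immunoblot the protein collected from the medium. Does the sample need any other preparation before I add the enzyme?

Best answer: No. Extra preparation matters for certain aggregation-prone prion mutants in N2a lysates, which stay partly aqueous in Triton X-114 despite carrying anchors. Those are denatured in 3 M guanidine hydrochloride, which must then be washed out by phase separation, since PIPLC still has no visible effect after dilution to about 0.5 M.

You are treating wild-type protein on intact cells, so you have no split to interpret and no guanidine to remove. Add the enzyme directly, and take increased release over the untreated dish as evidence of an anchor.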